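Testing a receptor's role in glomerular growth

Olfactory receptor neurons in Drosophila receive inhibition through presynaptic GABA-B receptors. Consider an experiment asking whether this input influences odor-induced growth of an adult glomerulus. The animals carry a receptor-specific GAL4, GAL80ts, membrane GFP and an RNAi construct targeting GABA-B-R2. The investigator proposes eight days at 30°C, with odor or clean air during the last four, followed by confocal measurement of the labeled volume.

An induction schedule should suit the product being induced. When that product is tetanus toxin light chain, strong expression can damage sensory axons, especially in young adults, and distort the volume being measured. Such experiments call for aging the flies in the cold and then warming them mildly and briefly.

Here the effector is an RNAi construct, so that source of injury is absent. The proposed eight days at 30°C are appropriate. Weakening the induction would risk leaving functional receptor in place, while adding no relevant protection. The experiment proceeds in the standard way.

1. Prepare the knockdown cross and a control cross carrying an irrelevant hairpin in a matched background. Rear both at 17°C so that GAL80ts represses expression during development.
2. Collect adults of the same sex and age, and house them at equal density.
3. Transfer all groups to 30°C. Allow four days for transcript and protein levels to decline.
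4. Assign vials of each genotype to odor or air, and continue at 30°C for another four days. Use several independent vials per condition and supply fresh food regularly.
5. Verify knockdown in siblings given the same treatment, using an assay that resolves the targeted neurons.
6. Dissect, fix and image all groups in parallel. Segment the glomerulus without knowing the treatment, and record one value per animal.
7. Express each volume relative to the median of the air group of the same genotype, and test whether the odor effect differs between genotypes. Use unnormalized air volumes to assess any change in resting size.

Provided that the controls show growth, a larger or smaller response after knockdown suggests that the receptor helps regulate it. As with any RNAi result, a second, nonoverlapping hairpin helps exclude off-target effects.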